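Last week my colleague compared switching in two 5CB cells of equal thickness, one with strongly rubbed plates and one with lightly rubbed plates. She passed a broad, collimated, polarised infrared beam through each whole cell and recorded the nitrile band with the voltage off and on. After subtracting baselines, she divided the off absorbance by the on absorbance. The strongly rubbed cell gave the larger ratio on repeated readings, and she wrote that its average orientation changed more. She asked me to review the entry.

Her reading is sound. Off/on ratios become misleading in confocal Raman depth scans, where switching alters the refractive index and so moves and distorts a tiny focal volume differently at each depth. Such scans need normalising to a polarisation-insensitive band. Here, a collimated beam crosses the entire layer in both states, so there is no depth-selecting focus to disturb and the same molecules are sampled. She should keep her baseline-corrected absorbance ratios, report the scatter between readings, and describe the result as an average through each cell.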